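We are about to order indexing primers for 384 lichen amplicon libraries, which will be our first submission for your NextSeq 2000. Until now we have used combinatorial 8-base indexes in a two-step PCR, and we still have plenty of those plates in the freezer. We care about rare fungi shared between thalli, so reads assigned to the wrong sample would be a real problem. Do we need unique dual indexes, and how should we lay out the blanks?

Yes, order unique dual indexes, ideally 384 pairs of 10 bases. The NextSeq 2000's patterned flow cells allow index hopping, which with combinatorial indexes can mimic rare shared fungi. Unique pairs let those reads be discarded. Check that they fit your first-round tails.

On each plate, I'd include:

- Two extraction blanks and one PCR blank, scattered among samples in different positions per plate to expose plate swaps.
- One mock of fungi absent from lichens, to measure leakage and guide filtering.

That leaves 368 sample wells, so 384 thalli would need extra pairs or a second run. Sequence blanks even without bands, randomise thalli across plates, and remove free primers thoroughly, since they drive hopping. Confirm key shared fungi from fresh extractions, because indexes can't catch earlier contamination.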